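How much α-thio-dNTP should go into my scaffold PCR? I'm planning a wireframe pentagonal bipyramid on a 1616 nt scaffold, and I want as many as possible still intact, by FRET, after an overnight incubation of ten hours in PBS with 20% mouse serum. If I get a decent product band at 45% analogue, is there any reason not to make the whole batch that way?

Yes, because folding can suffer before synthesis does. From 35% upward, these particles can assemble less efficiently and fare worse in serum than at 20%, and your PCR band won't reveal that. Swap 20% of each dNTP for its analogue instead. That can about double ten-hour survival over plain scaffold, though you may still lose close to half. It isn't a proven optimum, so fold 0%, 20% and 35% side by side and compare them by gel and in serum. Stay at 20% unless the higher level both folds well and lasts longer.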